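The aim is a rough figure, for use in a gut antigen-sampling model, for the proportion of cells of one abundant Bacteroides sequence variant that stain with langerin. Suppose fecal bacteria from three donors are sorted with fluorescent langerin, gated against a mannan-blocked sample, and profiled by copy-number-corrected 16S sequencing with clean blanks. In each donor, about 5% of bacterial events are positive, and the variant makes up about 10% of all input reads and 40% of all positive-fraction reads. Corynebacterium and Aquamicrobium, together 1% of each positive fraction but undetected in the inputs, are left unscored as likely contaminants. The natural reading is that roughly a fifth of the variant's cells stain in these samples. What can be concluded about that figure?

Let's start with a thousand bacteria. About fifty stain, and if 40% of those are the variant, that gives twenty stained variant cells. The original thousand contained about a hundred variant cells, so we get twenty out of a hundred. The denominator is the whole input, which is the one we want, and the fourfold enrichment is comfortably below the twentyfold ceiling that a 5% gate allows.

Now, those two odd genera make me wonder about contamination, since sorted fractions contain little DNA. The blanks are clean, but something could still have entered during sorting. Together they're only 1% of the positive reads, though, so removing them takes the variant from 40% to about 40.4%. They could even be real binders, at around 0.05% of the input and missed there. Either way, the estimate hardly moves. And reagent contamination is a poor explanation for an abundant gut Bacteroides reaching 40% in all three donors with clean blanks.

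What about treating reads as cells? Copy number is corrected, but extraction and amplification could still favor the variant. We're comparing the same sequence in both fractions, so much of that cancels. If it were detected twice as efficiently as everything else, its true shares would be about 5.3% and 25%, giving 24% stained. At half the efficiency, they'd be about 18% and 57%, giving 16%. Both are still roughly a fifth.

Then there's the gate. Setting it against a mannan-blocked sample accounts for autofluorescence and stickiness that mannan can't compete away. Some negative cells could ride along with positive ones, but the negative pool is only about 8% variant, so random carryover would dilute the enrichment. Even at 80% sort purity, the corrected answer would be only about 24%.

Could the other four fifths bind a little langerin below the threshold? They could, but the quantity you're after is the proportion that stains, and that's what the gate defines.

So the natural reading holds. Roughly a fifth of this variant's cells stain with langerin in these samples, and I'd use 0.2 as the rough figure in the model.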